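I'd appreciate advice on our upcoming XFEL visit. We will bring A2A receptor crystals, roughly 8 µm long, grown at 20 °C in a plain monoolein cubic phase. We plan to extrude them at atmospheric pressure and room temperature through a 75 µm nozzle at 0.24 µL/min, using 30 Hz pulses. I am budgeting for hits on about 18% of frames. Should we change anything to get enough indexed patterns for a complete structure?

Your plan is the right one. Room-temperature injection does carry a cost when small A2A crystals sit in the cold-tolerant EROCOC17+4/cholesterol matrix. At settings and hit rates like yours, that system yields nearly twice as many indexed patterns at 4 °C, though its merged data improve far less.

Your host lipid, however, is plain monoolein. Its cubic phase can crystallize below about 17 °C, so chilling would risk strong lipid diffraction and disrupted extrusion. The gain in the other matrix gives you no reason to take that risk.

Keep the syringes near 20 °C during transport and loading, and check that the hutch doesn't leave the injector much cooler. Your flow consumes about 14.4 µL per hour, so bring enough for the shift plus loading losses. Steady the stream with the sheath gas and look at the background from time to time. A diffuse band around 4.6 Å indicates fluid lipid chains. Merge as you go, using completeness and half-data-set agreement to judge when you have enough. Go ahead and collect near 20 °C.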